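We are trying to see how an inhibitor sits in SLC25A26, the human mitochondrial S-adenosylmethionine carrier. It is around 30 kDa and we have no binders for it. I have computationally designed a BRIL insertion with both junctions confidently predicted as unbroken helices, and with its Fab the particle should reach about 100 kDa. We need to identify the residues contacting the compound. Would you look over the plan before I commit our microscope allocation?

A quick reconstruction could report a fine overall resolution that belongs mostly to the Fab, while your inhibitor pocket remains too smeared to model. Confidently predicted junctions can still bend, and reaching 100 kDa won't compensate.

Keep that construct in reserve and build one carrying the nanobody epitope of uncoupling protein 1, the loop linking helices 4 and 5.

1. Establish that your own loop is about as long, varies between orthologs and can be mutated without affecting transport or inhibition. Otherwise stay with BRIL.
2. Guided by superposition, substitute the donor's roughly 20-residue segment at points of backbone agreement. Retain the register and omit linkers.
3. Match the flanking residues that support the loop or contact the nanobody.
4. Transfer TC-Nb4's Fab-binding framework residues into the nanobody, preserving its antigen contacts.
5. Add it, NabFab and the elbow-stiffening anti-Fab nanobody, and verify coelution of all four proteins.

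Your carrier would be a new test of this approach. Compare expression, activity and inhibitor potency with wild type, and require detailed transmembrane helices in a short collection before spending the allocation. Draw no native contacts from the transplanted loop.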